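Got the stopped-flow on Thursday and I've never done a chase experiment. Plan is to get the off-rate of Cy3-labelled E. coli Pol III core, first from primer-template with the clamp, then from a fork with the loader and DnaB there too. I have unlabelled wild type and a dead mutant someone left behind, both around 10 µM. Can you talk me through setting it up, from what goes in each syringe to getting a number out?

Put the assembled complex in one syringe and excess unlabelled core in the other, so departing Cy3 core can't rebind. First check that binding changes your signal. I'd use FRET to Cy5 on the DNA, exciting near 530 nm and collecting above 665 nm.

For syringe A, try 50 nM Cy3 core, 100 nM DNA, 200 nM clamp, 50 nM loader and 1 mM ATP in buffer with 8 mM magnesium. Block the DNA ends with streptavidin or SSB to retain the clamp, and include the two dNTPs that let core idle without degrading the primer.

Syringe B gets 2 µM wild type in matching buffer and nucleotides, since the inherited mutant may bind poorly. Mixing halves the protein concentrations, and each millilitre uses 200 µL of stock.

Record one long shot to find the timescale, then average five covering at least five half-lives. Fit a single exponential with an offset, adding a second only if the residuals demand it. The rate is your off-rate if doubling the chase leaves it unchanged. Run a buffer-only shot for bleaching and dilution, and premix the competitor to establish the endpoint.

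For the fork, preload DnaB and use tau-containing loader, adding labelled core first. Exchange here can depend on competitor concentration, so titrate it. A rate that keeps rising once rebinding is blocked suggests displacement, so extrapolate that rise back to zero chase to estimate the spontaneous off-rate. Contacts at the fork can hold core much longer than the clamp alone, so find the timescale again. If decay takes many minutes, hand-mix in a fluorimeter.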